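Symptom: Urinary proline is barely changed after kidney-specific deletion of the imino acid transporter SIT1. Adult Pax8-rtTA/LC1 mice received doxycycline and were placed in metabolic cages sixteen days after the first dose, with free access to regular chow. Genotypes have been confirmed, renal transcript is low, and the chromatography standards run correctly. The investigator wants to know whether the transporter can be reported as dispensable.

Likely cause: Such results arise when long-lived tubular cells keep using transporter made before the deletion. Cortical protein can lag weeks behind mRNA, and spare capacity on regular chow can hide whatever defect has developed.

Check: Immunoblot cortical and medullary membranes separately, as whole-kidney lysate can obscure retention in cortex. Calculate loss as 1 − knockout/control using normalized signals, and co-stain with a proximal tubule marker. Cortical loss well short of 90% leaves the negative result inconclusive.

Remedy: Repeat with groups matched for induction age.

1. Supply all mice with doxycycline (2 mg/mL in 2% sucrose) on days 0–10 and 28–30.
2. Introduce isocaloric 18% and 40% casein diets by day 28.
3. Acclimate mice to the cages on days 32–34, feeding for 16 hours from lights-off.
4. Sample urine on days 35–36 for a full amino acid profile, then recheck cortical protein.

Limit: This timing is not established for SIT1. Test it with pilot blots at two, four and five weeks.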